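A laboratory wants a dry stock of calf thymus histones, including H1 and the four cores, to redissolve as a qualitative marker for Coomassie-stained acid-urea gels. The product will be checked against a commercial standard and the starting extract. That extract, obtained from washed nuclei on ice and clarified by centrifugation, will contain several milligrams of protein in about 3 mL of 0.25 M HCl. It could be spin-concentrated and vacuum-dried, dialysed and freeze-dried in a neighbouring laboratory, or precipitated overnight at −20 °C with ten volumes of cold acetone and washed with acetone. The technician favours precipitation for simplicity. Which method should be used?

Acetone precipitation works best on reasonably concentrated protein in a solution whose other components remain soluble in the solvent. For histones, it is a long-established way of recovering protein from dilute mineral acid extracts of calf thymus. The tissue, the acid and the intended product here all match that traditional use.

Several milligrams in 3 mL gives roughly one to a few milligrams per millilitre, well above the trace concentrations at which recovery becomes unreliable. Selective loss of H1 deserves consideration, because this lysine-rich protein stays dissolved in some acid precipitants that bring down the cores. Ten volumes of acetone, however, gives about 91% solvent, and overnight exposure in the cold should precipitate the hydrochlorides of H1 and all four cores. Modest differences in recovery would not matter for a marker that only has to show band positions.

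Denaturation is equally harmless, since the proteins have already been extracted in acid and will be run in urea. Histone hydrochlorides generally redissolve readily in water or acid-urea sample buffer. Residual salt or acid could distort the bands, but the nuclei were washed, and free HCl largely leaves with the supernatant and acetone washes. Cold, acidic conditions also restrict proteolysis. Any missing or degraded band would be exposed by the planned comparison with the starting extract and commercial standard, so a separate trial would add nothing.

The alternatives offer no benefit that this marker needs. Spin concentration risks losing small proteins on or through the membrane, and subsequent vacuum drying sends corrosive HCl into the equipment. Dialysis and freeze-drying would work, but require more transfers, more time and another laboratory's apparatus. Precipitation involves only about 33 mL in total, which fits in one acetone-compatible centrifuge tube.

The technician's method should be used as proposed: precipitate overnight at −20 °C with ten volumes of cold acetone, wash the pellet with acetone, and dry it for storage.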